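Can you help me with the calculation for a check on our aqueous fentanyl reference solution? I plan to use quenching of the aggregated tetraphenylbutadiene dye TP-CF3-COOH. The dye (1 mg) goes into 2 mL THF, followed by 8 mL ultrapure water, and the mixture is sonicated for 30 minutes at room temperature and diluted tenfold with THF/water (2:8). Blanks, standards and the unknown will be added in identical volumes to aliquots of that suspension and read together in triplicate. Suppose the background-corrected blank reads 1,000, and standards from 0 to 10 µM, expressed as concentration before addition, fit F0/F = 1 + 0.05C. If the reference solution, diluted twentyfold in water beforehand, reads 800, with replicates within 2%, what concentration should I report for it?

The calculation depends on the unknown doing nothing to the aggregates that a standard of equal concentration wouldn't do, so the solvent is the first thing to consider. Adding an aqueous sample dilutes the dye and lowers the THF fraction, which can alter aggregation and brightness. THF can also evaporate or bring in stabiliser and peroxides, and sonication sets the particle size. However, your aliquots share one suspension, receive identical volumes and are read together, so with aqueous blanks and standards these effects are built into the calibration. Keeping them capped in THF-compatible vessels is sufficient, and the close replicates argue against uneven evaporation or settling.

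The other candidate is whatever accompanies the fentanyl. The dye carries carboxylic acid functionality, so a substantial change in pH or salt could change its emission independently of the drug. To matter, that would have to differ between unknown and standards and account for an appreciable part of the 20% drop. A counterion such as citrate would be only about 5 µM after your dilution, and lower still in the assay, so its effect is likely to be small, and it cancels if the standards use the same salt. A concentrated buffer or preservative would call for a matched blank, but you describe a simple aqueous solution diluted twentyfold in water.

Your ratio is F0/F = 1,000/800 = 1.25, giving C = 0.25/0.05 = 5.0 µM, in the middle of the calibrated range. Because the standards are expressed as concentration before addition, dilution into the dye suspension is already accounted for, and only the twentyfold predilution needs correcting. Report about 100 µM fentanyl, equivalent to 33.6 µg/mL as free base. A 2% shift in the reading moves the result by about 10 µM, so avoid quoting it more finely than that precision supports.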